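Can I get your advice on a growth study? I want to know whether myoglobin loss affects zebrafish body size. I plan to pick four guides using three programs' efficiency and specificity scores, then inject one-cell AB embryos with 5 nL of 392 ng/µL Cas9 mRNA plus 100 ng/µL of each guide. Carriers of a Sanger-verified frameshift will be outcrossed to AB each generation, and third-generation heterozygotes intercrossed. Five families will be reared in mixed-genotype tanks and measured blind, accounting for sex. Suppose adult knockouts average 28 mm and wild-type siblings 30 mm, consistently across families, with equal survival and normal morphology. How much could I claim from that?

The comparison turns on what separates knockouts from their wild-type siblings besides myoglobin. Four guides at a substantial dose could create off-target mutations. However, specificity screening reduces that chance, each outcross halves the chance of retaining an unlinked lesion, and any survivors segregate independently of myoglobin. Their effects should cancel between sibling genotypes, making a consistent 2 mm gap across five families implausible.

Linked variation would not cancel, because knockouts also become homozygous for the founder's surrounding chromosome segment, which all five families may share. Yet that particular segment would need to carry an off-target lesion or AB variant large enough to reduce length by about 7%. This is possible, but less likely than an effect of the verified frameshift.

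Shared tanks equalise water, density and food supply, though not necessarily food intake. Competition could enlarge a knockout disadvantage. That would still be a genotype effect, but its size might differ with separate rearing.

The result would support the claim that homozygous myoglobin frameshift fish are about 2 mm, or 6.7%, shorter as adults than co-reared wild-type siblings, with no detected survival or gross morphological cost. Myoglobin loss is the likeliest cause. Confirming absent protein and reproducing the difference with an independent allele would strengthen that attribution. The data would not establish when the gap arises or whether oxygen delivery, metabolism or feeding explains it.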